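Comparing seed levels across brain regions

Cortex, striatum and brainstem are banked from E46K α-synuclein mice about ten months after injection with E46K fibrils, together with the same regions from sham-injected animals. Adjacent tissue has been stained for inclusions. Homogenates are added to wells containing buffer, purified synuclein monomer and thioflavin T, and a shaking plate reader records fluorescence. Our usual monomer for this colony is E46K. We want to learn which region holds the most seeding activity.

1. Keep the usual E46K monomer. A matching sequence can miss these seeds in dividing reporter cells, where slow aggregates are thought to be diluted away and adding A53T helps. These wells contain no cells, so everything that grows stays in the reaction, and that reason for a second mutation is absent.

2. Filter the monomer just before use, because preformed aggregates cause false positives.

3. Include an inclusion-positive homogenate on each plate. As with any amplification assay, this confirms that the substrate and buffer work with your tissue.

4. Run sham homogenates and unseeded wells alongside, since monomer eventually aggregates by itself. Fix the fluorescence threshold and cutoff time before examining the test wells.

5. Prepare tenfold dilutions of each region, with at least four wells per dilution. Concentrated homogenate can inhibit the reaction, and wells near the endpoint vary by chance.

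6. Estimate the dilution at which half the wells turn positive, and express the result as seeding doses per milligram of tissue. Compare regions within each mouse, so that differences between animals do not obscure the ranking.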